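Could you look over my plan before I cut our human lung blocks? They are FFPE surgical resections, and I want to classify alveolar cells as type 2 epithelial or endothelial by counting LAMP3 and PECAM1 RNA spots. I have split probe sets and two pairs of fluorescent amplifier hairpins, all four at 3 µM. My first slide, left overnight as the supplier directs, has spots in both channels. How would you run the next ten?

Use 6 nM of each hairpin instead of the standard 60 nM, and still amplify overnight. At full strength, leftover HCR hairpins probably bind tissue or self-polymerize, so some of your spots could be spurious and push cells over threshold. Cutting the time would sacrifice brightness you need in autofluorescent lung.

This has worked in lung, but its advantage is one group's unquantified observation. First try 6, 20 and 60 nM on consecutive sections, with no-probe partners and one hairpin-free section. Go with the lowest that keeps recognizable type 2 cells and vessel linings positive.

For ten slides at 6 nM, heat 2 µL of each hairpin separately to 95 °C for 90 seconds and cool for 30 minutes in darkness. Add all four to 992 µL of amplification buffer. Coverslip each equilibrated section with 100 µL for 12 to 16 hours, dark, at room temperature. Wash, counterstain, quench autofluorescence and mount.

Exclude cells that glow in an unstained channel, verify your count thresholds by eye, and make sure double positives are rare.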